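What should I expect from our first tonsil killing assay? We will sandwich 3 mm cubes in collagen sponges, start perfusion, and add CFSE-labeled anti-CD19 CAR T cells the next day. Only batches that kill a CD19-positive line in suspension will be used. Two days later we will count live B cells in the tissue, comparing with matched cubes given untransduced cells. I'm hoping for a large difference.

An inactive product would ordinarily be the first suspect, but your suspension test covers that. Consider instead that you are looking for the disappearance of cells that are barely fastened in place, with liquid streaming past them. Under such conditions things vanish from treated and control samples alike, and a specific effect has to be seen against that background.

Tonsil in sponges releases lymphocytes into the medium, probably owing to their loose anchorage, and loses viability. I would expect poor live B cell yields in both arms, with a gap that is hard to interpret. You might decide that your cells fail in tissue when they have had no fair test.

Embed the cubes in 0.5% agarose instead, four per 300 µL at 40 °C, and keep perfusing. More cells stay, and survival is better. Pore size would suggest that this shuts out T cells, yet circulating CAR T cells do get in and reduce live B cells within two days. Nobody knows whether they cross the gel or find gaps.

For a 1:1 dose, multiply total tissue cells by the B cell fraction, measuring both in your own tonsil. Add that many T cells at 24 hours, with the gel in place, and harvest 48 hours later. Confirm entry in sections, since cytometry includes cells stuck to the surface. Expect CAR T cells to be scarce, around one in a hundred cells or fewer, with a measurable fall in live B cells against the untransduced control.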